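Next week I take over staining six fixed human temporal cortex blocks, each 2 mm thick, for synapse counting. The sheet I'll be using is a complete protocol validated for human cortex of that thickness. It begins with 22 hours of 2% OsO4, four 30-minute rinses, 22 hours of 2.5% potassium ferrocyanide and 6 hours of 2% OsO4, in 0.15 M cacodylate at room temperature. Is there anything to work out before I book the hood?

Nearly a day in ferrocyanide catches my eye, since that bath pulls osmium out of brain, outermost tissue first. Its duration would need working out if I were stretching a thin-sample recipe, or staining a size that no validated protocol covered. Then I could end up with gradients from too brief a bath, or crumbling tissue from one lasting many days.

But this protocol is validated for my tissue at my thickness, and I'll be running all of it. The 22 hours belong to a sequence that includes another osmium bath, and that sequence can give uniform, strong membrane contrast even though some metal leaves along the way. Cutting the bath to 90 minutes, or capping it at 12 hours, would only take me away from conditions known to work.

So there is nothing to recalculate and no need for trial blocks. If the first osmium starts at 10:00 on Monday, the rinses run from 08:00 to 10:00 on Tuesday, and ferrocyanide ends at 08:00 on Wednesday. I'll book the hood and follow the sheet through to embedding.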